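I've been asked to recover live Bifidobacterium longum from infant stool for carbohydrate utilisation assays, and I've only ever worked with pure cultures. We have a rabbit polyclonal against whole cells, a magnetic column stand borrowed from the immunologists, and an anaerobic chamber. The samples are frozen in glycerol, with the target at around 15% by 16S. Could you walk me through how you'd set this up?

I'd plate directly, since at 15% you shouldn't need beads.

- Thaw one aliquot in the chamber and dilute tenfold serially in reduced PBS with 0.05% cysteine.
- Spread dilutions down to a millionth on reduced MRS agar with 0.05% cysteine and 50 mg/L mupirocin, which suppresses most lactic acid bacteria. Include a known B. longum control.
- Incubate anaerobically at 37°C for 48 to 72 hours, then restreak 10 to 20 colonies twice.
- Identify by MALDI-TOF or 16S, adding subspecies PCR because infantis and longum use carbohydrates differently. Freeze several isolates per infant.

If other bifidobacteria dominate, check the antibody's specificity, then capture with anti-rabbit microbeads inside the chamber and plate the eluate. If nothing grows, enrich a fresh aliquot in the equivalent broth for 48 hours and replate.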